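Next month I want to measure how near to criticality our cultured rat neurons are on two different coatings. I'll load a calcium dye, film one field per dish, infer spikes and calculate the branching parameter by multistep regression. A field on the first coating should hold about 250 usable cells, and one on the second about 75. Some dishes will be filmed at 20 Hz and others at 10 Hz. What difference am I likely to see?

The second coating might come out lower just because I'll record fewer cells. Estimated m falls with neuron removal in zebrafish habenula calcium data. For dye-loaded cultures, that is a risk I need to check, and I can't borrow a safe cell number from another system.

I'll take each dish, draw random groups of cells many times at several sizes, refit m, and plot the average against group size. My two frame rates also make raw m incomparable, so I'll convert to the autocorrelation time, τ = −Δt/ln(m), with Δt equal to 50 or 100 ms.

If the plots are flat over 75 to 250 cells, every cell stays in. If a plot is still heading upward at its last point, I'll read that estimate as a possible lower bound. My first move then will be to compare coatings at the biggest count practical for both, averaging across draws, and repeat at other counts. This costs cells and perhaps dishes, and some bias may remain. I'll put it next to the full-field result and see whether the gap survives before I interpret any coating effect.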